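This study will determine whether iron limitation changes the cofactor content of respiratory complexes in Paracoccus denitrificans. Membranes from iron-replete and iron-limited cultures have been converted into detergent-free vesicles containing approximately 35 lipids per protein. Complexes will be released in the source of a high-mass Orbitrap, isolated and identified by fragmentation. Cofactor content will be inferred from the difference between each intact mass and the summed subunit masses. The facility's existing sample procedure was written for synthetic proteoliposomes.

All samples will be sprayed in 500 mM ammonium acetate with 5% (v/v) glycerol as the sole supercharger. The stronger agents used for liposomes address a lipid excess that these membranes lack. Here, aggregation threatens the prolonged spray needed to identify subunits, without which cofactors cannot be assigned. Glycerol should stabilize the vesicles while supplying enough charge for release. Because support for this concentration is limited, we will first compare aliquots with and without glycerol under identical conditions. Cofactor analysis will begin once complexes resolve without collision-cell activation and signal persists throughout fragmentation.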